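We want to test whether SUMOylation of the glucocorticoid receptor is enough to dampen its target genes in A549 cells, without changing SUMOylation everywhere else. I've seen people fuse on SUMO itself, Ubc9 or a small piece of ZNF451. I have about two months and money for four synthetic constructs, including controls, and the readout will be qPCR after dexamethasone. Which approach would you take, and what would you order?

I would use the ZNF451 fragment, specifically the N-terminal E3 module (residues 24 to 55) containing both SUMO-interacting motifs. It is small and promotes SUMO2/3 attachment to lysines on its fusion partner. Direct SUMO fusion puts the modifier in an unnatural position, while Ubc9 can affect GR activity independently of catalysis.

Order wild-type GR fused to the active module, the same fusion with both motifs mutated, and those two modules on GR K277R/K293R/K703R. Mutating only one motif can leave activity in cells. Keep the tag and linker identical. Repression that needs both the active module and those lysines would support sufficiency. If it persists in the lysine mutant, suspect other lysines or neighbouring proteins.

A549 cells have plenty of GR, so deplete it with a 3′ UTR siRNA and express the constructs near endogenous levels in inducible lentiviral pools. Allow three weeks for synthesis and two for selection. Before qPCR, confirm modification against the inactive control by denaturing IP with fresh NEM, and check that global SUMO2/3 conjugates and GR nuclear entry are unchanged. Leave out MG132, which can lower modification by this module, probably by draining free SUMO2/3. That may not hold everywhere, so test it against vehicle if your signal is weak.

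After a day in charcoal-stripped serum, give vehicle or 1, 10 and 100 nM dexamethasone for four hours. Measure several targets, such as FKBP5, TSC22D3, PER1 and DUSP1, because SUMO effects vary by gene. If the module fails to increase modification, subclone a noncleavable SUMO fusion as your fallback.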